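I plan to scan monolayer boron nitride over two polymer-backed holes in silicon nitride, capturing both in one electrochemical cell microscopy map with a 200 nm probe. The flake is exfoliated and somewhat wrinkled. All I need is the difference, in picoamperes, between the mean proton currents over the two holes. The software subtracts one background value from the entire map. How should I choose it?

You would naturally use the supported area, and with a permeable sheet that area isn't always silent, because gaps underneath can lead to openings. Wrinkles that reach one of your holes may carry real current over solid nitride, probably through trapped water. Including them would raise the background and lower both corrected means.

For that to mislead you, though, your answer would have to depend on the value subtracted. You want a difference within one map, so both means fall by exactly the same amount and the background cancels, whether or not any wrinkle conducts.

Use the ordinary average of the supported pixels. Enter it in the software, average the current over each hole, and subtract one mean from the other.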